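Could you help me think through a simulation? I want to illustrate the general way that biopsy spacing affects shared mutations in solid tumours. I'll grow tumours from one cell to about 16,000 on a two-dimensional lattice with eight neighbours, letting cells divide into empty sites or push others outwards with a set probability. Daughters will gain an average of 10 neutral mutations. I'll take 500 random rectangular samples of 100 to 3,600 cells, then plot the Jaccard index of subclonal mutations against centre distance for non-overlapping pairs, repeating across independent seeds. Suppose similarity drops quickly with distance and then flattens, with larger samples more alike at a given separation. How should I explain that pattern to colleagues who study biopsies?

A cell in this model inherits its parent's mutations, adds about ten, and then waits, divides or is pushed outwards. Its mutations never change while it waits, so sampling reads an intact record of ancestry. Its neighbours are usually close relatives, whereas distant cells often share only early ancestors.

Could the pattern be an artefact of flat growth? In three dimensions, the cell would have more neighbours and its lineage more routes around competitors, changing clone shapes and the decay distance. However, daughters would still be born beside their parents. Erasing the trend would require mixing across much of the tumour, which an extra dimension does not supply. Two dimensions suffice for this qualitative illustration.

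Sample geometry also matters. At a centre distance of 60 sites, two 60-by-60 squares can touch, while two 10-by-10 squares lie 50 sites apart. That is substantial in a tumour roughly 140 sites wide, but it is a real feature of larger biopsies and forms part of the explanation.

Colleagues can therefore be told that tumours grow as patches of related cells. Nearby biopsies cut through the same patches and share recent mutations. Similarity falls quickly once separation exceeds the size of most patches, then levels off because only a few early, widespread subclones remain shared, if any. Larger biopsies span more lineages and have closer edges, so they more often capture the same subclones. Local inheritance produces all this without selection, although the distances and Jaccard values should not be converted into clinical spacing rules.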